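A quick look would say that bafilomycin clears senescent cells. A week after a pulse of this lysosome inhibitor, the usual senescence stain is almost blank. But the cells remain enlarged and keep their arrest markers, and the drug has probably just disabled the lysosomal enzyme that makes the colour.

I also read that degrading the gene activators CBP and p300 can raise the output of an introduced gene. The extra protein may conceal its weaker binding to chromosomes, so the activators look unnecessary. In both cases the intervention seems to alter the supply of signal.

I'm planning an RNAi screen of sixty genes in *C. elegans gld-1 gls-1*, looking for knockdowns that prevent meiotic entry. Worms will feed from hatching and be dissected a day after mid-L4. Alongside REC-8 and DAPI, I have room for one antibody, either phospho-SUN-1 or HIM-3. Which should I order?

Every animal will lack regulators of protein production, and I'll be reading a protein. Such a readout can shift while the event behind it stays put. The background is my bafilomycin and HIM-3 my blank stain, so even harmless knockdowns would look like hits. Unlike the introduced gene, HIM-3 has no inducer I could adjust.

HIM-3 is undetectable in *gld-1 gls-1* although entry occurs. Nobody knows why, so the resemblance is only one of pattern. I'll order the phospho-specific SUN-1 antibody and score entry by envelope staining beyond a boundary where nucleoplasmic REC-8 falls and crescents appear. A hit must retain nucleoplasmic REC-8 throughout and lack both crescents and meiotic staining, as my *gld-3 nos-3* negative control should.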